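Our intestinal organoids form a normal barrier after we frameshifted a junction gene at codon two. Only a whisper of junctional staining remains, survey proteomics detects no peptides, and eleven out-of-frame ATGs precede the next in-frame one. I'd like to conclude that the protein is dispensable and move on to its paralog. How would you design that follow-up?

Test dispensability first, because that faint staining could be enough protein to sustain the barrier. Such early frameshifts can leave up to roughly 10% of normal expression, despite intervening ATGs and absent peptides. The evidence comes from one protein, so check yours directly. Delete the entire gene independently, verify the locus and the loss of transcript, and stain parental, frameshifted and deleted organoids together. Estimate what remains from unsaturated means as (frameshifted − deleted)/(parental − deleted). Then repeat the barrier assay in the deletion, and pursue the paralog if the barrier still holds.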